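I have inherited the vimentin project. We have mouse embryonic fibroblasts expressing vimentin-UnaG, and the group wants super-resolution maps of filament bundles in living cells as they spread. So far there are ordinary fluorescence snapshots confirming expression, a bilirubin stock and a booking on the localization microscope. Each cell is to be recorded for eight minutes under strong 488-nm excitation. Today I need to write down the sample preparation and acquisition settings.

Each localization begins when UnaG binds bilirubin and lights up. The event ends when that bilirubin is photo-oxidized, and the protein can shine again after binding a fresh molecule. My precision depends on the photons collected in between.

My instinct would be to leave the medium aerated, for both the blinking and the fibroblasts. But in air the events end roughly five times sooner, and many are too faint to detect. Prolonged intense light also halts movement in unprotected cells. Scavenging oxygen while supplying bilirubin preserves blinking, increases photons per event and protects cells, probably by limiting reactive oxygen species. That is the choice that matters most.

1. I will make phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8. Glucose oxidase produces acid, so I need the strong buffering.
2. Immediately before recording, I will add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3–1 µM.
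3. I will fill the chamber generously and image at about 300 W/cm², with frames slightly longer than 150 ms, aiming for roughly 1,200 photons per event. Ultraviolet activation is unnecessary.
4. If spots overlap along bundles, I will reduce bilirubin first. I should expect localization counts to drop by about half and then level off.
5. When each session ends, I will return the cells to growth medium.

Survival for over three hours is a reasonable expectation after up to 15 minutes at this intensity, but the evidence covers only Cos7 cells under epi-illumination and does not prove normal behavior. I will therefore follow illuminated and unilluminated fibroblasts for several hours, checking organelle movement alongside shape and viability staining. A frozen cell can look intact. I will also compare photon counts with and without the enzymes to confirm that the buffer works.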